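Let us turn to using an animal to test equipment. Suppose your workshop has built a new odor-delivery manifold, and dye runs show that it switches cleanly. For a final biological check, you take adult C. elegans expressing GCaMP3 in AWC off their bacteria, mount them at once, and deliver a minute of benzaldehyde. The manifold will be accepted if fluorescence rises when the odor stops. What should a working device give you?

It will probably give you a flat average, and you could reject perfectly good hardware. In wild-type adults fresh from food, this response can be effectively switched off. Lowering your acceptance threshold won't solve that, and more concentrated odor is unlikely to help. Time without food is part of what makes the worm a positive control.

So move the animals to an unseeded plate first. On a rig you already trust, try 0, 15, 30, 60 and 120 minutes off food, counting mounting time, with ten or more fresh animals at each. Keep that zero group, because laboratories have had mixed results and you should see whether the dependence holds in yours. Adopt the shortest wait that gives dependable responses.

Now test the new manifold using that same wait. Subtract baseline fluorescence from each trace, divide by that baseline, and compare the peaks after odor removal with peaks after switching from buffer to buffer. If starved worms respond on the old rig but fail on the new one that day, you have reason to inspect the equipment.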